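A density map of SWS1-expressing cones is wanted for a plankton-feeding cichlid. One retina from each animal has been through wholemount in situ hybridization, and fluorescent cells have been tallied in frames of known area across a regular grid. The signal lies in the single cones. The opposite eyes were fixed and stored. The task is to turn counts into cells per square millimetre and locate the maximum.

Dividing labelled counts by area risks a low map with a misplaced maximum. Let true density be D. Processing apparently removes cones, leaving a fraction s, of which a fraction p labels. Ignoring shrinkage, observed density is L = D × s × p. Because s is unknown and varies with position, neither extra frames nor one multiplier recovers D.

However, if intact patches throughout the retina show SWS1 in all single cones and nowhere else, D equals single-cone density. Therefore count these by shape in the fixed, unhybridized retina: D = count/area. Evidence for the loss is thin, so check L/D regionally.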